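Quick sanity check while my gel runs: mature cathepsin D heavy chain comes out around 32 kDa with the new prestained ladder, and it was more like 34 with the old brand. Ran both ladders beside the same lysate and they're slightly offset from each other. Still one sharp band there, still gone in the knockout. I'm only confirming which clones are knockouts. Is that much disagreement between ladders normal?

Yes, that's normal. The dyes on prestained markers change how they migrate, and each manufacturer calibrates its own apparent sizes, so a 2 kDa disagreement in this range is unremarkable. You've also seen the offset directly by running both beside the same lysate. A sharp band that disappears in the knockout is your heavy chain, so carry on scoring clones and note which ladder you used.

When you call them, have a parental lane and a loading control on each blot, and keep the region up to about 55 kDa so you can see that the precursor and intermediate forms have gone too.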